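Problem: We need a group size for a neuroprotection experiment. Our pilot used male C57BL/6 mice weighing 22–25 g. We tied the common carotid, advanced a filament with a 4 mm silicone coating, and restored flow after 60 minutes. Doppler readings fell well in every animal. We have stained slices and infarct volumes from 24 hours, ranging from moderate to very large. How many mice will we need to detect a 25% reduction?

Likely cause of the spread: Your pilot may mix two kinds of stroke. Roughly half of C57BL/6 mice lack the basilar connection to the posterior cerebral artery, leaving it dependent on the carotid. Tying the common carotid can then infarct the hippocampus and thalamus, about doubling the lesion. A long coating can do the same by covering that artery's origin. A power calculation on these volumes would build that avoidable scatter into your design.

Remedy: Look for posterior damage in your slices, then repeat the pilot with the common carotid open.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and draw it gently rostrally.
2. Tie and cut the occipital artery. Pull the posterior digastric belly laterally to see the pterygopalatine artery and avoid nearby nerves.
3. Cut the external carotid between two distal ligatures.
4. Tie the pterygopalatine artery releasably, or its collateral flow will weaken the ischemia.
5. Tension sutures on the stump to control bleeding, and introduce a 0.23 mm filament with a 1.5 mm coating.
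6. Advance until the Doppler signal plunges, and secure the filament at the stump. Neither the common nor the internal carotid gets a tie or clip. If the fall does not exceed 80%, recheck the filament and the pterygopalatine tie.
7. At 60 minutes, remove the filament, seal the stump, and undo that tie.
8. At 24 hours, calculate infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

From the new pilot, take CV = standard deviation/mean. For 80% power at a two-sided 5% level, you need approximately 16 × (CV/0.25)² mice per group, plus a margin for small samples and losses.

Support for this fix is narrow, and laboratories disagree. Confirm it in your own posterior sections, because Doppler over the middle cerebral territory cannot exclude damage there.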